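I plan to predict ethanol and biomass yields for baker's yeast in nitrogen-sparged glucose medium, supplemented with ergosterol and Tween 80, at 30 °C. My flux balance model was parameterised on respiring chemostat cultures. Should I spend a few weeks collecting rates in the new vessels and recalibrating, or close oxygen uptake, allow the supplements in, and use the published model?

I would collect the rates, because your parameters were fitted under one way of making energy and will be used under another. A calibration folds in the peculiarities of its source and then imposes them on everything else. Soil ecologists meet this when a watering percentage suited to artificial soil leaves earthworms too dry in natural soil, whose fine pores grip water harder.

Your vulnerable parameter is ATP maintenance, which soaks up any error in the assumed yield of respiration. If it is inflated, you will predict too little yeast and too much ethanol. For yeast, that is only a suspicion.

In E. coli, aerobic maintenance can badly overcharge fermentation and then needs replacing. The total is about 70 mmol ATP/gDW/h in fast aerobic growth, against a nearly constant 20 anaerobically. Findings vary between laboratories, so check, and don't borrow those figures. Measure uptake and secretion at several anaerobic growth rates. At each, fix growth and find the maintenance flux at which minimum glucose uptake matches your measurement. Fit a fresh slope and intercept, and adopt them if they better predict ethanol rates that you kept aside.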